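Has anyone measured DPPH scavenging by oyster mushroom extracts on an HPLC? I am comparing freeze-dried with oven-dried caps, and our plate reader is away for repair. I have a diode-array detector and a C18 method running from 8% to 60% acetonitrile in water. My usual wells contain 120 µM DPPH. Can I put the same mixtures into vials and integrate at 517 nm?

You would probably see no radical, even without mushrooms. Such watery gradients convert DPPH to DPPH-H and can wipe out even a 1 mM peak. Run DPPH by itself first, stepping from 0.5 to 3 mM with your actual gradient and injection volume, without acid. Track the radical's 517 nm area divided by DPPH-H's 330 nm area. Use a concentration past where this ratio stops climbing, checking for detector saturation, and increase your extract accordingly. Around 2.5 mM is a reasonable start, though only your series can confirm it for your column.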